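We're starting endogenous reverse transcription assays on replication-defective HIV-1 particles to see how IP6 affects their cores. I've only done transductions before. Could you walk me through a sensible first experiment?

Start with one wild-type prep, with and without IP6, and measure early and late DNA by qPCR. You permeabilize the envelope with melittin, supply dNTPs, and let the cores copy their own genome. Your usual lentivector will do, handled under your usual containment.

1. Prepare clean particles. Filter the supernatant and treat with DNase I, about 100 U/mL with magnesium and calcium, for an hour at 37°C, because leftover transfection plasmid is the classic false positive. Pellet through 20% sucrose to remove the enzyme and serum, measure p24, and freeze single-use aliquots.

2. Set up 50 µL reactions in triplicate. A reasonable starting mix is 20 mM Tris at pH 7.8, 150 mM NaCl, 2 mM MgCl2, 40 µM of each dNTP, 10 µg/mL melittin and 50 nM p24, which is about 60 ng per tube.

3. Compare 0 and 40 µM IP6 from a neutralized stock. Add melittin last, so that cores meet IP6 as soon as they are exposed.

4. Include three controls with IP6: time zero, no dNTPs, and 10 µM efavirenz. These distinguish new synthesis from DNA already present.

5. Incubate at 37°C, stopping separate tubes at 4 and 16 hours. Digest with proteinase K and SDS, then column-purify the DNA.

6. Quantify strong-stop and post-second-strand-transfer products against plasmid standards. Check that the primers match your vector, since self-inactivating vectors lack most of U3.

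Expect IP6 to raise late DNA substantially, often tenfold or more, with a smaller effect on early DNA. Record absolute copies as well as ratios.

If the no-dNTP signal is high, repeat the DNase treatment. If everything is low or IP6 makes no difference, titrate melittin from about 3 to 30 µg/mL first, with and without IP6. Choose a dose with both a strong yield and a large IP6 effect, since too little melittin may give plenty of late DNA without IP6, possibly because leftover membrane protects the core. Once it works, try 1 to 100 µM IP6 on three independent preps. ERT reports stability indirectly, so add a core pelleting assay if you need physical evidence.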